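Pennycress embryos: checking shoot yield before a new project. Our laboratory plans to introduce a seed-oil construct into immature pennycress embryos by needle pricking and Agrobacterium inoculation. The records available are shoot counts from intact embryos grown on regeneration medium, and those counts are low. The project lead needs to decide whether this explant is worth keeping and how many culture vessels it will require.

1. Keep the explant until you have tested pricking and real inoculation together. A culture without bacteria is not necessarily a best case. In immature camelina embryos, inoculation can roughly double the yield of pricked tissue while doing nothing for intact tissue. That evidence is thin, and pennycress may instead lose shoots.
2. Set up untreated, inoculated-only, pricked-only, and pricked-and-inoculated groups, each with at least three dishes of 20 embryos. Testing the factors only separately would hide an interaction.
3. Add a pricked, mock-inoculated group, because the medium and handling could themselves affect regeneration.
4. After co-cultivation, give all groups the same Timentin dose and no selective agent, so that selection deaths do not obscure regeneration capacity.
5. Calculate adventitious shoots per starting embryo for each dish. Compare the change caused by inoculation in pricked and intact embryos, treating dishes as replicates because embryos in a dish share conditions.
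6. Multiply the planned embryo number by the combined treatment's measured yield to estimate vessel needs. Determine transgenic recovery separately under selection, since a shoot need not be transformed.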